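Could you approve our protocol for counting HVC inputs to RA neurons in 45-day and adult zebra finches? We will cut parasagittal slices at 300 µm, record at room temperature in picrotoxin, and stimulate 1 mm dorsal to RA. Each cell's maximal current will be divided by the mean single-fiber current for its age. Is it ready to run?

The usual objection is that strong shocks recruit inhibition, but your picrotoxin removes the fast inhibitory current that would contaminate the peak.

My concern is that you are counting connections in tissue cut without regard to their course. A projection that wanders out of a section cannot be driven from its far end, and a disconnected fiber looks exactly like one that never existed. HVC axons probably wander in this way, even though both nuclei sit about equally far from the midline. Your counts would be low, and if adults lost a larger share, you could mistake the damage for pruning.

Straight parasagittal slices appear to keep fewer HVC inputs than tilted ones, so add a pilot at both ages. Cut one hemisphere your way. Lay the other on its medial face on a platform sloping at 26°, dorsal side down, and cut at the same thickness. That angle is only a lightly supported starting value. Compare maximal currents, accepting each only when tripling the stimulus adds nothing. If tilting saves inputs, the maxima should rise while single-fiber currents stay similar. If they don't, check the direction of the slope and try nearby angles, then fix the geometry before comparing ages.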